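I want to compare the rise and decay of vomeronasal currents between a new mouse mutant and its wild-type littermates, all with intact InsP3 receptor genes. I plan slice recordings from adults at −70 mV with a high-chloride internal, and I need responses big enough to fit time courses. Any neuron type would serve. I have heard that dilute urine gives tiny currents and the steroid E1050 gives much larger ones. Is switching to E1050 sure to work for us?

It is the best place to start, though I can't promise it in your line. The effect itself is clear in adults lacking one or both InsP3R3 copies. At room temperature and −70 mV, with high internal chloride, 1:100 urine evokes about 3 pA, whereas 10 nM E1050 evokes several hundred in responsive apical neurons. A few picoamperes would leave you very little to fit.

Your animals have a different genotype, so let a short pilot tell you what size to expect. Keep your internal, patch apical cells, and give vehicle followed by about five focal 5 s pulses of 10 nM E1050, beginning at 4 min intervals. Budget extra cells in case responders turn out to be uncommon. Record hit rate, amplitude, rundown and trial-to-trial variation in both genotypes. Amplitudes vary greatly among cells, so scale each trace to its own peak when comparing shapes.

Should the responses be rare or fade, averaged urine pulses at −100 mV are a reasonable second attempt. If they are large and repeatable, run the comparison with E1050.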